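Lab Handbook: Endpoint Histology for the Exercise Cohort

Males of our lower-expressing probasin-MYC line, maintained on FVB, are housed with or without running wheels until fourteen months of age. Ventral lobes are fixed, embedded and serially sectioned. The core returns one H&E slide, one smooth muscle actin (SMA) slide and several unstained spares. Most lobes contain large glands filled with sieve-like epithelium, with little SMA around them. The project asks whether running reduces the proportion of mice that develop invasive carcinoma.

The glands with little SMA are sieve-like, or cribriform, and in this model such glands commonly lose their muscle before they invade. Counting them as cancer would inflate incidence in both groups. Basal staining is what corrects this.

1. Stain an adjacent spare for keratin 5 or p63. Confirm labeling in benign glands, because a failed stain mimics basal cell loss. Luminal keratins will not help, as they mark both in situ and invasive cells.

2. Score a pilot set with and without the basal slide, then fix the counting rules. The criteria are descriptive and lack known error rates or validated size cutoffs, so we must measure our own overcalling.

3. Find SMA gaps and inspect each for flattened basal cells. Concentrate on cribriform edges, because microinvasion starts there. Include bland nests, since early invasive cells are less atypical than prostatic intraepithelial neoplasia (PIN).

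4. Give each lesion one label, so that readers count alike.
   - PIN has atypical columnar cells with preserved polarity, open lumens and a largely intact basal layer.
   - Cribriform PIN has disordered layers spanning the lumen, some basal cells and no stromal entry, however little SMA remains.
   - Apparent microinvasion has small nests entering stroma where SMA is missing. Write down whether basal cells remain.
   - Unequivocal carcinoma infiltrates stroma or fat and has no basal cells at all.

5. Confirm basal cell absence on another level, because one cut can miss sparse survivors.

6. Treat nearby lymphocytes as supportive only. Do not demand Nkx3.1 loss or brighter MYC, because both can move the opposite way after PIN.

7. Report microinvasion and carcinoma separately. At this age the former can be widespread while the latter is uncommon.

8. Check any early necropsies against the expected course: PIN by four weeks, occasional cribriform lesions from eight, and microinvasion near twelve months. Frequent carcinoma much sooner is a reason to recheck the basal stain.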